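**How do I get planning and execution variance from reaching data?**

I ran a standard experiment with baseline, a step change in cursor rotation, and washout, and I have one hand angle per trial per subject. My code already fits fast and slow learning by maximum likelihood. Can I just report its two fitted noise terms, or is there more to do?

If those terms are constants, execution will probably come out too high and planning too low. Replace the fast state's noise variance with s² + κ²(m_f² + P_ff), using that state's predicted mean and variance from a Kalman filter. Its noise then scales with its size.

Don't take this on trust, since its AIC edge over error-driven execution noise tends to be small. Fit and simulate both. For real and simulated subjects alike, remove the noise-free trajectory and average the sliding lag-one autocovariance. Look just after the step: lingering planning noise sends it upward, and corrected execution noise sends it downward.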